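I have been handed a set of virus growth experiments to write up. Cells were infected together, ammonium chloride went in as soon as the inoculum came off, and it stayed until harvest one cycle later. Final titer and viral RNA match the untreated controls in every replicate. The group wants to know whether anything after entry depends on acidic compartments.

My first thought is that the drug was there for every step, so every step was tested. But by the time replication took off, these cells had been sitting in it for hours. A dose that leaves yield normal when present throughout can sharply cut titer, RNA and capsids when first added during exponential growth. The replicates cannot reassure me, because they share one schedule.

So I need to vary the start time. From a synchronized growth curve, I will choose additions just after adsorption, before the rise, midway, at its end and on the plateau, less than a sixth of a cycle apart around the rise. I will match medium changes, sample at each addition, harvest together and plot log10(treated/control) against start time.

A dip would mark a sensitive window, which I would follow up with vesicle pH measurements and bafilomycin. Evidence for this reversal is narrow, so my plot may be flat. If it is, with neutralization verified, I can call acidification dispensable. Today I can write only that continuous treatment left final yield unchanged.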